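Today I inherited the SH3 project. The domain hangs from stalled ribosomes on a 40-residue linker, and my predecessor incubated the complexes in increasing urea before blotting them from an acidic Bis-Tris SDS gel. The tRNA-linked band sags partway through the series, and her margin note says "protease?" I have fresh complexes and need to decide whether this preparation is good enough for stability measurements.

Before blaming a protease, I should remember that SDS does not necessarily erase what urea did. Intact peptidyl-tRNA can travel further after exposure to intermediate concentrations. That has been seen with only one protein, so I need my own check.

I will repeat the incubations, split each tube, add RNase A to one half, and load the pairs together. If the digested chains line up at their full length, the sag depends on tRNA and signals neither clipping nor unfolding. If they remain uneven, I will investigate incomplete digestion, proteolysis and gel distortion.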